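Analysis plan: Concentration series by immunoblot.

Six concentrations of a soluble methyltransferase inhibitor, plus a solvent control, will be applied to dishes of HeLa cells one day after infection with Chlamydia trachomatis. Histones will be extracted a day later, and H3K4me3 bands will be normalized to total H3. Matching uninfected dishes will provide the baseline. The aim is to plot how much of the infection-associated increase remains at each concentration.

Deliver every dose into the medium already in the dish, and reserve untouched infected dishes for each blot. Add dish volume × target concentration / (stock concentration − target concentration), keeping solvent equal throughout.

Preparing the series in new medium would allow a fair comparison, but feeding at this stage blunts hypermethylation and would silently lower the top of the curve. Because the benefit of direct addition is inferred, verify that solvent lanes resemble untouched lanes before fitting. Include dishes given only new medium to see how much signal feeding removes.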